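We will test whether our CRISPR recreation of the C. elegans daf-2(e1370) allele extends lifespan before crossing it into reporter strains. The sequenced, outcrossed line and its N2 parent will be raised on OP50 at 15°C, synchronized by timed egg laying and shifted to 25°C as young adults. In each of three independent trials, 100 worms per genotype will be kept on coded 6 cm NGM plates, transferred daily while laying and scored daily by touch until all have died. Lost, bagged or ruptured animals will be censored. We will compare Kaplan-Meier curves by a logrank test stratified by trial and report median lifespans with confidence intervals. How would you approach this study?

What we actually record each day is whether a worm moves when touched, so let's consider how that could separate the strains without a true difference in adult survival. At 25°C, e1370 adults can become sluggish, and a living worm might be scored as dead. However, touch usually still draws a head or tail movement, and such mistakes would shorten the mutant's apparent life. They are unlikely to hide an extension expected to be roughly twofold.

Development could mislead us more seriously, because this allele drives larvae into the long-lived dauer stage at 25°C. Raising them at 15°C and shifting young adults gets us past that decision. The mutant may develop more slowly, but shifting by stage gives both strains a comparable start. Daily transfers during laying keep offspring from being mistaken for survivors, and daily inspection should reveal any late larvae.

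Censoring deserves a look, since bagging and wandering may differ between genotypes. That could shift the medians somewhat, but these losses occur mostly early and would have to be extreme to create weeks of extra survival. Live OP50 also contributes to death in old worms, and daf-2 mutants resist it better. That is part of the phenotype under standard conditions, and we are not claiming a mechanism.

Could something other than the edit be responsible? Sequencing confirms the allele, outcrossing removes most unlinked changes, and the N2 parent supplies the matching background. A linked mutation that happens to mimic daf-2 longevity is a remote possibility. If the edit did nothing, we would expect largely overlapping curves with medians of roughly two weeks, and nothing in the handling of coded plates should pull them far apart across three trials.

I would go ahead as planned. I am confident that the risk of a misleading result is low, and a clear, consistent extension would justify crossing the line into the reporter strains.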